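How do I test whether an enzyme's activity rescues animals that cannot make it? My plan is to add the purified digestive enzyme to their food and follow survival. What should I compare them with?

Best answer: Run vehicle, active enzyme, boiled enzyme confirmed inactive, and an unrelated protein together, matching protein masses and carrier. Inactive protein partly rescues pectinase-null leaf beetle larvae, and wherever that happens, enzyme versus vehicle overstates catalysis.

Check your own animals first by piloting albumin against vehicle at the intended enzyme mass. If it helps, plan for smaller gaps, remembering that halving a gap roughly quadruples the animals needed. Use unrelated protein versus vehicle to measure the protein benefit, and judge activity by active versus boiled enzyme.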